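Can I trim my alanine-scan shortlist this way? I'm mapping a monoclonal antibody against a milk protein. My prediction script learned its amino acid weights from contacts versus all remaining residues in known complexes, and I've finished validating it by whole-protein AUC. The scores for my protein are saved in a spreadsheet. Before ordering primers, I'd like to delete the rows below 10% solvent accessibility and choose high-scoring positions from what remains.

Rejecting your cutoff on reflex would waste primers on core mutations that may simply unfold the protein. Accessibility filtering causes trouble when it removes buried residues from the training background of a predictor judged on all residues. Spatially summed log-odds then lose surface-versus-core information that an exposure term cannot fully replace. Your weights were learned against all remaining residues, and your scores are already fixed, so deleting rows loses none of that information. Go ahead and pick high-scoring exposed positions, then check that the mutants still fold.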